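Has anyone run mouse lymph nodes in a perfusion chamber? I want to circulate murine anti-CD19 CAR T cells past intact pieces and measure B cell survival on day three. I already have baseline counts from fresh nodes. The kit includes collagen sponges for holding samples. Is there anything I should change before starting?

Yes, swap the sponges for 0.5% agarose, because sponge-mounted lymphoid tissue sheds lymphocytes and survives poorly. Cover the pieces with 300 µL at 40 °C, let it solidify, and start perfusion. Add your T cells to the medium after 24 hours, leaving the gel alone. Although the pores seem too narrow, expect a few CAR T cells to enter and reduce B cells within 48 hours, relative to untransduced controls. This rests on limited human work, so first compare cell retention and viability in both mounts with your mouse nodes.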